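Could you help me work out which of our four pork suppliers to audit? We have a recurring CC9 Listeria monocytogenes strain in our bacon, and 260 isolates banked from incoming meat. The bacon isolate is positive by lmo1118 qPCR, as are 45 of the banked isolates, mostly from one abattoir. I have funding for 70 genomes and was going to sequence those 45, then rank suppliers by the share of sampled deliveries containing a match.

Resolve the 215 negatives before ranking anyone. A single clone can include members with and without lmo1118, so a supplier could be sending your strain in a form the assay cannot see. The bacon isolate's result does not rule that out.

1. List the other clonal complexes seen in these suppliers' meat, or those common in pork processing.
2. Calibrate every assay on known positives and negatives at your working DNA concentration. Draw the Ct limit just above the early positive cluster, because a later cross-reaction could wrongly eliminate a match.
3. Put the negatives through those assays in order of frequency. Drop an isolate only when it clearly belongs to another complex.
4. Confirm the species of everything left, borderline results included, and give these first claim on sequencing.
5. Fill the run with CC9 positives across suppliers and delivery dates, and a few dropped isolates to verify their assignments.

Build the ranking from genome-wide matches to the bacon isolate, whatever their qPCR result. If the candidates exceed your budget, sample both groups and list the unsequenced ones as unresolved for each supplier.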